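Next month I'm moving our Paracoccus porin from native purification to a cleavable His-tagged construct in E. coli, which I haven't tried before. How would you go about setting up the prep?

I'd express it without its signal peptide and refold it from inclusion bodies, which usually gives good yields of porins and largely avoids host porin contamination. Put a His tag and TEV site before the mature sequence, with a short linker so the protease can reach it.

Grow a litre of BL21(DE3) at 37 °C, induce at OD 0.6 with 1 mM IPTG and harvest after four hours. Lyse, pellet at 10,000 × g, and wash twice with 1% Triton X-100 and once without. Dissolve in 8 M urea with 20 mM Tris, pH 8, at 5 to 10 mg/mL, and spin again.

Dilute twentyfold into stirred Tris buffer with 200 mM NaCl and 0.5 to 1% LDAO, then leave overnight at room temperature. Screen small volumes first, including DDM and octyl-POE, and compare boiled and unboiled samples for trimer formation.

Capture on nickel in 0.1% LDAO, wash with 20 mM imidazole and elute with 300 mM. Dialyse and cleave overnight with TEV at 1:20 by mass, piloting first because LDAO and Zwittergent 3-14 can inhibit it; DDM is usually kinder. Finish with reverse nickel and size exclusion.

If refolding fails, use a PelB leader ahead of the tag, express at 20 °C in a porin-deficient strain and extract the membranes. Pilot direct extraction of total membranes in 5% Elugent alongside any sarkosyl enrichment, since sarkosyl sometimes leaves a porin made in E. coli hard to extract even when it works in the native host. Save some native protein now as your benchmark for gel mobility, CD and channel activity.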